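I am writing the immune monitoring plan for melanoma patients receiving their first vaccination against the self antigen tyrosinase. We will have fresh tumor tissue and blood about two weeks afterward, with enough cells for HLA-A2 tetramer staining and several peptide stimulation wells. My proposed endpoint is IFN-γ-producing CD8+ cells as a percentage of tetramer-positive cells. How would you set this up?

I would replace that endpoint. Newly primed, self-specific cells in lesions may lose detectable tetramer binding while retaining weak IFN-γ responses, making impaired populations appear healthy.

Record both frequencies from split specimens, minus background. The concern rests on limited mouse evidence, so examine each patient's tetramer-to-IFN-γ ratio: roughly one in blood but lower in tumor suggests incomplete staining.

For functional endpoints, compare tissues on responders' IFN-γ brightness, TNF-α and CD107a, plus tenfold peptide titrations normalized to a saturating top dose. Remember that circulating cells may also be somewhat impaired.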